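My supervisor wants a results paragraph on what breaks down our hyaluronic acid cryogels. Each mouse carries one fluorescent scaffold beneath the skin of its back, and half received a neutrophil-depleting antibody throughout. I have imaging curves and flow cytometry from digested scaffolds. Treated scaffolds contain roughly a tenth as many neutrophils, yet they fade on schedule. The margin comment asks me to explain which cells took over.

Writing that other cells compensated would assume that a tenth of the neutrophils can do only a tenth of the damage. That remainder is constantly replenished and might provide ample oxidant. For now my paragraph must leave their contribution open.

I can check the treated-to-control ratio with intracellular Ly6G staining, both early and near the control half-life, but no small ratio will prove them unnecessary.

The experiment I really need uses gp91phox-deficient hosts, whose phagocytes arrive but cannot mount an oxidative burst. I will compare their baseline-normalized curves with those of wild types matched for sex and background. Then I want irradiated, stem-cell-transplanted hosts, with explants taken during any plateau and when signal first drops. A hydrolyzing oxidized alginate gel should fade equally with or without irradiation.

If the mutants keep their scaffolds and loss restarts as neutrophils reappear, I will write that functional neutrophils appear to be key. I cannot claim they act alone, and pinning the effect on them would take lineage-restricted deletion or neutrophil rescue.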